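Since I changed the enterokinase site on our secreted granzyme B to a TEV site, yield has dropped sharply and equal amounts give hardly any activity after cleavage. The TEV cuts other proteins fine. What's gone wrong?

You probably have two problems. The swap removed the acidic enterokinase sequence, DDDDK, which helps cells produce activatable granzyme B, so losing it can lower both yield and activity per milligram. TEV may also be leaving an extra residue. The standard site leaves glycine or serine behind, whereas granzyme B needs its own N-terminal isoleucine free to tuck into the enzyme and complete the active site. Enterokinase leaves nothing behind.

Check your junction, then consider these in order:

1. If glycine or serine precedes the isoleucine, even complete cleavage gives essentially inactive enzyme, and you'll need to reclone.
2. If isoleucine directly follows the site's glutamine, the product would be right, but TEV cuts that junction poorly. More TEV overnight may help, but keep DTT out to protect the granzyme's disulfides, using a reduced and oxidised glutathione mix instead.
3. Either way, to keep TEV, rebuild as signal peptide, DDDDK, ENLYFQ and mature granzyme, and compare yield and activity per milligram with and without DDDDK. Enterokinase may still activate this version. The acidic peptide may aid folding or site presentation, and losing it could also impair signal peptide cleavage or make this basic protein stick to cells. Check SignalP and blot lysate, medium and a high-salt cell wash.

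Intact mass on deglycosylated protein, before and after TEV, will distinguish an extra residue from failed cleavage, which a gel may not. Correctly cut but inactive protein points to folding.

I'd go back to enterokinase, which should fix both problems. If you need to avoid it, you can also restore the native two-residue propeptide and activate with cathepsin C.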